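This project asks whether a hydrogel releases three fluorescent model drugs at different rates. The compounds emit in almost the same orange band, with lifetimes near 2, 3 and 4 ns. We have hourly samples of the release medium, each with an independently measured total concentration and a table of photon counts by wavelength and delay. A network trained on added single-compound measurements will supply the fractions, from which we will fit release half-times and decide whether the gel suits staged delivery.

Every half-time depends on unbiased fractions, so we will base the estimates on decay shape. Scaling each table as a whole would let the network exploit slight spectral contrasts that real samples may not preserve. A minor compound could then read as nearly absent, imitating delayed release despite excellent synthetic validation.

References will be recorded in release medium at matched exposure and divided by concentration. All decays will be background-subtracted and cropped from the peak. Training tables will be fraction-weighted sums of these references, spanning all compositions.

The decisive step follows summation. We will exclude a fixed set of weak channels, where replicate lifetime fits scatter widely, and divide every retained decay by its own peak so that it starts near one. Hourly samples will pass through the same code.

Because this approach has only narrow experimental support, we will first evaluate both scalings on prepared standards, including some with one compound near a tenth of the total. Only once minor compounds are recovered will we multiply fractions by total concentration and fit release curves.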